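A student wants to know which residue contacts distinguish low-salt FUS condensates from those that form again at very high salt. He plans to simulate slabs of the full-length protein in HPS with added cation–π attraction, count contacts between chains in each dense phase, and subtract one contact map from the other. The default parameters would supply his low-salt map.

**1. Why is the default a poor baseline for this subtraction?**

The baseline should represent a condensate that intermediate salt can dissolve, as it does real FUS. At default settings, however, the simulated critical temperature survives complete removal of the Coulomb term with no significant change. Doubling that term has little effect either.

**2. Which states should he generate before counting contacts?**

Most importantly, he should define low salt by multiplying the Debye–Hückel Coulomb prefactor by four at unchanged screening length, which raises the critical temperature by some 4%. At a model temperature of 400 K, a factor of two then mimics dissolution. A factor of one, with hydrophobic attraction strengthened by 10%, cation–π pairs included, mimics high-salt recondensation.

**3. What should he report?**

The contact differences will partly reflect weights he imposed, so they cannot establish the mechanism in real FUS. He should subtract the fourfold-Coulomb map from the recondensed map and report the result as a difference between two empirically chosen model states.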